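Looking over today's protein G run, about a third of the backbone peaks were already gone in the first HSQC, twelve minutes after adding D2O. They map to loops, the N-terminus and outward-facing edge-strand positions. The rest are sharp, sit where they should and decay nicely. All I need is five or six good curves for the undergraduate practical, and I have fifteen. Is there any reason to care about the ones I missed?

No, that's just what protein G should do. Amides in loops, at the N-terminus and on the outward side of edge strands have little hydrogen-bond protection, so they often exchange within a twelve-minute dead time. Sharp remaining peaks in the right places tell you the protein is folded, and fifteen curves is plenty.

For the practical:

- Pick five or six well-resolved peaks covering a range of rates, ideally from both the helix and the sheet. Favor those that decay through at least two or three half-lives, so the fits behave.
- Have students fit peak heights to a single exponential plus a baseline, which allows for residual H2O. Count time from adding D2O to the midpoint of each spectrum.
- Keep today's pH reading, temperature and acquisition settings for any repeat, since one pH unit changes the rates about tenfold.
- Record the missing peaks as too fast to measure, with half-lives of a few minutes or less.

The missing third also makes a good exercise. Give students the H2O reference spectrum alongside the first D2O one, and ask them to mark the vanished peaks on the structure and explain the pattern. Save today's series as a backup in case the spectrometer misbehaves on the day.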